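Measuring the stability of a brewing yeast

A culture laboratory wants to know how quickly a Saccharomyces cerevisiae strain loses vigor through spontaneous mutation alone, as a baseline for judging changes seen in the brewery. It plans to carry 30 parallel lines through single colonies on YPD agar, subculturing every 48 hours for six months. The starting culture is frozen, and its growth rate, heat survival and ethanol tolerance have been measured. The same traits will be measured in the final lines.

A baseline of this kind requires that every viable cell in a colony have an equal chance of founding the next. Touching the colony with a loop fails that requirement, however randomly the colony was chosen. The expanding margin is thought to reward rapid division, and the depleted interior endurance. In bacteria, habitual center sampling tends to yield slower, more stress-tolerant lines than edge sampling, and these are the very traits of interest here. The size of the effect in yeast is uncertain, but parallel center-picked and edge-picked lines would test it.

Propagate the main lines from mixed, whole colonies.

1. Mark the base of each plate before inoculation, and use the isolated colony that grows closest to the mark.
2. At 48 hours, collect the complete colony out to its margin, leaving adjacent colonies untouched.
3. Disperse it in 1 mL of sterile phosphate-buffered saline, vortexing until it is free of clumps. Check flocculent strains under a microscope.
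4. Spread it without delay, using a dilution established beforehand to separate the colonies well.
5. At intervals, plate serial dilutions to determine viable cells per colony, N. Each passage represents about log₂N generations, so a million cells corresponds to about 20.

Express all changes per generation, because passages of different lengths contain different numbers of doublings.

Mixing does not prevent competition during colony growth. Harmful mutations remain under-represented, and beneficial ones are in excess by perhaps 20–33%, more in larger colonies. These figures depend on the model, and the excess could approach twofold. Estimate the bias by simulating growth to N and the choice of one random founder over the planned passages, both with and without effects of mutation on growth. Compare simulated and observed mean fitness, among-line variance and the proportion of lines fitter than the starting culture. Report all compatible combinations of mutation rate and beneficial fraction, and count mutations by sequencing.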